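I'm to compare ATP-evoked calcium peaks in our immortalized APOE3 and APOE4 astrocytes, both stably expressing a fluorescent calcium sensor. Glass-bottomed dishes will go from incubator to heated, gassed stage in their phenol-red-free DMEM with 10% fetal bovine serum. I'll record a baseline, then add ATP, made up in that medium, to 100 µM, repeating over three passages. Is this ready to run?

Live cells will be moved just before I measure their normal behaviour, so I should ask what changes for them on the way. Cells can react within minutes to losing something from their surroundings, and that reaction then passes for their nature.

For these lines the known trouble is serum removal. Just 2-5 minutes in ordinary imaging saline lifts APOE3 peaks to APOE4 levels, probably through loss of lipoproteins, and a roughly 2.5-fold difference disappears.

But that requires a withdrawal, and I can't find one. The sensor is already inside the cells, so there's no dye loading or washing. The bath holds 10% serum throughout, and the ATP addition doesn't dilute it. With nothing taken away, there's nothing to recover from. I'll book the microscope and run it as written.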